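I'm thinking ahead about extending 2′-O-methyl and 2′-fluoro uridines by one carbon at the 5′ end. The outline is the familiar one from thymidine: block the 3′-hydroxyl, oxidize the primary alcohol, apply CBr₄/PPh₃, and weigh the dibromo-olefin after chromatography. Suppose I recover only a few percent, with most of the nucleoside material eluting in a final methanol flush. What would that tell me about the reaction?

I would be tempted to call it incomplete and give the next batch more heat or time. That would waste the batch. With the base unprotected, both of these uridines give extremely low yields and a highly polar compound that forcing does not convert. My methanol fraction would fit that outcome, which probably comes from a side reaction involving the uracil.

So I need to act before the 5′-hydroxyl is free. I'll take the 5′-dimethoxytrityl, 3′-TBDPS compound and benzoylate N3 with benzoyl chloride and diisopropylethylamine in pyridine. Next I'll detritylate with trichloroacetic acid and triethylsilane, then oxidize with IBX in acetonitrile for two hours at 85 °C behind a shield. After cooling, filtering and drying, the aldehyde goes dropwise into CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed in dry dichloromethane at 0 °C, followed by two hours at room temperature.

The package gives roughly 50–55% over oxidation and olefination, although the benzoyl may not deserve all the credit. I'll reproduce the whole sequence before I change any part of it.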